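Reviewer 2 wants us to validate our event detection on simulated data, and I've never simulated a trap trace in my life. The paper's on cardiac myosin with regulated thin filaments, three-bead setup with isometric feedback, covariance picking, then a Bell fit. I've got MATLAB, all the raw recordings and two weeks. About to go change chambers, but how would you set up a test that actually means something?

I'd simulate traces with known kinetics, run them through your unchanged pipeline, and see whether you recover the Bell parameters. Include the feedback loop, because it moves both beads and can fool covariance picking.

Model two overdamped beads with thermal noise, joined by springy actin links, plus a myosin spring that attaches, strokes and detaches at k0*exp(-F*d/kT), using the instantaneous myosin load. Euler steps of about a microsecond usually work; halve them to check. Take stiffness, drag and attachment rates from your recordings, and copy your gain, delay, filtering and sampling. Include rapid rebinding if your thin filaments produce bursts.

Spend week one matching real spectra, covariance histograms and force rise times, first with feedback off, then on. That match is what makes the test convincing. Also check real force plateaus for covariance spikes lasting a few milliseconds, which can split attachments and lower d. Their cause is uncertain, so add them explicitly if your model misses them. If they split events, have your pipeline merge gaps under two covariance windows where motor-bead force doesn't return to baseline, before filtering or measuring, and refit your real data.

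In week two, run about 100 datasets of your experimental size at your fitted parameters, then vary k0 and d twofold. Include d = 0 to show that the analysis doesn't invent force dependence. Report recovered against true parameters, confidence interval coverage, and missed, false, split and merged events by force and duration. Aim for bias smaller than your experimental uncertainty.

If the model won't match by day five, splice unambiguous bound and unbound stretches of real data at known times. That preserves your noise, but tell the reviewer it doesn't test the feedback transients.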